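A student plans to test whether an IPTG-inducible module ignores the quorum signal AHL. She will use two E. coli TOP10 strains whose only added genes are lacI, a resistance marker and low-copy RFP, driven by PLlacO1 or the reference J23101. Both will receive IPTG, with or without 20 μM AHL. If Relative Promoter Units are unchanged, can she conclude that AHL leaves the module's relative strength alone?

Sample and standard receive the same treatment, so a shift in the standard could create an effect or conceal one. On western blots, for example, an inhibitor that lowers total kinase can raise the phosphorylated-to-total ratio without adding phosphorylated protein.

The corresponding concern is that AHL with LuxR can repress J23101, inflating the ratio and perhaps masking a real fall. But this needs LuxR, which TOP10 lacks and neither plasmid supplies. AHL alone does not repress J23101 in this strain.

Her conclusion would therefore hold at this dose, within the precision of her replicates. She should treat both strains as planned and divide their fluorescence synthesis rates per OD during exponential growth.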